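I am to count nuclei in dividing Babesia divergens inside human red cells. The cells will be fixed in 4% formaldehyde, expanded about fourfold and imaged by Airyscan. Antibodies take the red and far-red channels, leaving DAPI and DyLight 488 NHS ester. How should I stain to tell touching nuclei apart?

I would be asking a general stain to draw particular edges. What such a stain picks out can change with the liquid that carries it, so the diluent needs choosing too.

By habit I would use plain PBS, keeping competing amines away from the ester. In expanded Plasmodium falciparum, however, that highlights protein-dense structures, while 3% BSA in PBS outlines the red cell, parasite and nuclear membranes. Nobody knows why, so for Babesia I can only suspect that habit would cost me the rims and leave touching nuclei counted as one.

I'll halve one gel and stain with 10 µg/mL dye for 2.5 hours, one half in each diluent. If the effect carries over, single slices of the BSA half should show a rim around each nucleus. In that case I'll try subtracting that channel from DAPI, checking that neighbours separate without their interiors being eroded.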